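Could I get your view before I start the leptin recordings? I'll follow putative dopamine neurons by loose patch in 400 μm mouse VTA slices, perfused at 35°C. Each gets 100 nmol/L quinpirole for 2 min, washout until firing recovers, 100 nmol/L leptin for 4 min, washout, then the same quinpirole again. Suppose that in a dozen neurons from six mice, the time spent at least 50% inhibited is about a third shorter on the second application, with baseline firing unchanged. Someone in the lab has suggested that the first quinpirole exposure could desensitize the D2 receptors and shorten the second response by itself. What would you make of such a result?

Your second response differs from the first in prior agonist exposure and recording age as well as leptin, so your colleague's suggestion is fair. D2 autoreceptors can desensitize, but this is most pronounced with strong or sustained stimulation. Here, two minutes at 100 nmol/L would have to leave enough desensitization to remove a third of the response after firing had recovered and the leptin period and another washout had passed. Some contribution is possible, but I doubt it would be that large.

Quinpirole also leaves a 400 μm slice slowly, so your duration measure depends on clearance. Residual drug would tend to lengthen the second response, however, and faster clearance would require a consistent change in perfusion across a dozen recordings. Unchanged baseline firing argues against both substantial carryover and general deterioration, although it does not test receptor sensitivity.

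I would read the result as most likely showing that leptin attenuates D2-mediated inhibition, shortening it by about a third without altering basal firing. Keep flow and intervals consistent, and interleave recordings with vehicle in place of leptin to confirm that attribution. I expect their second response to be close to the first, and any shortening they show should be subtracted from the leptin effect.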